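To find out whether a mouse is weak, you time how long it hangs from an upturned cage lid. Yet neurologically impaired mice can last as long as healthy ones, probably by keeping still, hooking their hind paws and wrapping their tails around the bars.

Now take vinculin, an adhesion protein that must open to form droplets with its partner talin. Weaken one contact holding it shut and you still get no droplets, because a second contact holds. In both cases, we watch only the end result, and a second means of achieving it conceals the loss of the first.

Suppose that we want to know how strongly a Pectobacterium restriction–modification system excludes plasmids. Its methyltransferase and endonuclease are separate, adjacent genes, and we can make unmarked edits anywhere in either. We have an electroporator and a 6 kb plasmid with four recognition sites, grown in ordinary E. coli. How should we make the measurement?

Our colony count is like the hanging time: it doesn't reveal how the plasmid was kept out. And there may be a counterpart to vinculin's second contact. Deleting the methyltransferase can release a silenced nuclease that attacks methylated DNA, including our E. coli plasmid. Remove both genes, and a powerful system could look useless. Nobody knows how common this is.

Notice one difference, though. Vinculin's second contact is there all along, whereas we would be raising this barrier ourselves, so we can avoid it. Disable just the endonuclease, and take restriction as that strain's transformation efficiency over the wild type's. If you also make the full deletion, compare plasmid grown in it with plasmid from the wild type and E. coli, then put the methyltransferase back. A replacement barrier should spare the deletion's own plasmid, and should ease for the other two when methylation returns.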